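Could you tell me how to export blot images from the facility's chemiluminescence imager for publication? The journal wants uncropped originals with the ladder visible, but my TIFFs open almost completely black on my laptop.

Your TIFFs are most likely fine. Imagers save 16-bit files with about 65,000 grey levels, and your bands probably occupy only the lowest few thousand, so ordinary viewers show them as black. You need an untouched raw file for your records and a display copy for the journal.

1. Open the original acquisition in the imager's software and choose an exposure with no saturated bands. Keep this native file, and use it for any quantification.
2. Display dark bands on a light background and adjust brightness and contrast across the whole image. Leave gamma at 1 and keep the background light grey, with faint bands and membrane edges visible.
3. Merge it with the white-light or colorimetric image taken at the same time, since most prestained ladders don't appear in chemiluminescence.
4. Export the full image as a TIFF, using the option called something like "as displayed". In Bio-Rad's Image Lab, it's File, Export, Export for Publication. Use at least 300 dpi, or whatever the journal specifies.
5. On a copy, label the lanes, ladder sizes, antibody and matching figure panel, and box the region you cropped. Most journals take these as one supplementary PDF.

You can also do this on your laptop with the TIFFs you already have. Open one in Fiji, which is free, choose Image, Adjust, Brightness/Contrast, and click Auto as a starting point. Duplicate it, fine-tune the contrast, convert the copy to 8-bit, invert it if needed and save under a new name. If you see only noise, check the native file, as you may have exported the wrong channel or the shortest exposure.

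If you can't find a ladder image, ask the facility, since some imagers capture one automatically. Failing that, photograph the same membrane if you still have it, present it alongside the blot and state in the legend that it was imaged separately.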